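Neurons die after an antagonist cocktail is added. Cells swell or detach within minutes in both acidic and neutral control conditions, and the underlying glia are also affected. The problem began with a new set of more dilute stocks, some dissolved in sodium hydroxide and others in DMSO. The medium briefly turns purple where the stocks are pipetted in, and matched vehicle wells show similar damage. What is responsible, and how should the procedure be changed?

Sodium hydroxide in the stocks is the most likely cause. More dilute stocks require larger additions, and the purple flash is phenol red reporting a local pH well above 8. Cells under that plume are injured before it disperses, whatever the starting pH. The speed, the glial damage and the matching vehicle effect all point away from the antagonists themselves. DMSO may contribute, particularly if it now exceeds about 0.5%, because it sinks onto the monolayer before mixing.

Stop adding stocks directly to the wells. Prepare the complete cocktail in a tube of medium, mix it, and warm it, allowing bicarbonate media to equilibrate with CO2. Measure and adjust the pH after all additions, since residual base could also weaken the acidic condition. Check that osmolality is within about 10 to 20 mOsm/kg of the culture medium, then apply it gently down the well wall without letting the cells dry. Prepare the vehicle identically.

Remake the stocks at higher concentration, ideally 1000-fold where solubility allows, keeping total DMSO at or below 0.1%. For acidic compounds such as APV, use only about one molar equivalent of NaOH. Check the recipe, because dissolving less drug in the same strength of NaOH leaves excess base. Water-soluble forms, such as APV sodium salt and NBQX or CNQX disodium salt, are the simplest way to avoid both solvents.

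Before the next full experiment, use spare wells to compare the NaOH vehicle alone and DMSO alone, each added as before, with the premixed, pH-corrected vehicle and a plain medium change. Watch for 30 minutes and check viability the next day. Damage only after direct addition confirms that premixing solves it, whereas damage from the premix calls for less DMSO or an osmolality correction. If the medium change itself is harmful, use half-volume exchanges with a twofold cocktail in conditioned medium.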